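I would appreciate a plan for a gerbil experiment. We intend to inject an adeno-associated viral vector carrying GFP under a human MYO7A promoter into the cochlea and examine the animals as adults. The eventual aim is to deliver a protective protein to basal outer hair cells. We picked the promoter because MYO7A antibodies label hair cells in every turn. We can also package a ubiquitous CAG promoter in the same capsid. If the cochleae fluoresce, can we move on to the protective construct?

Move on only when you see expression in basal outer hair cells themselves. In six-day-old Myo7a::Actin-GFP mice, the standard promoter works clearly in inner hair cells, but outer cell expression fades from weak at the apex to essentially absent at the base, even though antibodies label every turn. Versions of the promoter are also weak or inconsistent in outer cells in other transgenic and viral constructs. That does not settle how a human promoter behaves in adult gerbils. If the pattern carries over, though, a useful protein would appear to fail because your targets never made it.

1. Test delivery first. Give CAG-GFP in the same capsid, by the same route and at the same dose and age. If basal outer hair cells stay dark, fix delivery before judging any promoter.

2. Once delivery works, inject the MYO7A vector and collect a few cochleae at the adult age of the planned experiment.

3. Counterstain for MYO6, a hair cell marker, so that you can see cells lacking GFP. Image every sample with fixed settings.

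4. Divide GFP-positive cells by all MYO6-positive cells, separately for inner and outer hair cells in the apical, middle and basal turns. Keep these six fractions apart, because an average can conceal an empty base.

5. If you need brightness too, divide GFP signal by MYO6 signal. MYO6 is steady along the neonatal mouse cochlea, so confirm that it is even in your tissue before using the ratio.

6. Keep the promoter if basal outer cells express enough. If both cell types are dim, troubleshoot the construct and detection. If inner cells are bright and your targets are dim, try Pou4f3 or Myo15 regulatory elements as candidates.

Put any replacement through the same counts, and examine its onset, expression in other cells and effects on hearing. Build the protective vector with the promoter that covers basal outer hair cells in your adults.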